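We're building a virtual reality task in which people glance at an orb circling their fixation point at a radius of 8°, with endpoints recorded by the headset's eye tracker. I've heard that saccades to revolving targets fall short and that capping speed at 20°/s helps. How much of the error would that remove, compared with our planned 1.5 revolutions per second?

Expect it to remove much of the undershoot, but not all. Shortfall appears to follow linear speed, and yours would drop from about 75°/s to 20°/s, or 0.4 revolutions per second. Gain (amplitude divided by radius) should then be around 0.85, against roughly 0.95 for stationary targets.

Those starting values apply to speeded saccades cued by fixation offset, without postsaccadic feedback, so check them in your headset. The cap protects only amplitude, leaving directional lag and scatter to analyse separately. Pilot 20°/s with stationary trials intermixed, and adopt it if gain is acceptable.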